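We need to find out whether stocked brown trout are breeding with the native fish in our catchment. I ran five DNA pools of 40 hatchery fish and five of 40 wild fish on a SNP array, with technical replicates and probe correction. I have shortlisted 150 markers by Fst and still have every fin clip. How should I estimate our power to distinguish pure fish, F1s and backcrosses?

An array estimates a pool's frequency from mixed fluorescence, and out-of-range estimates get clipped to 0 or 1. Noise, probably together with missed rare alleles, can make populations look too distinct even after correction. Simulations then overstate power, including those using held-out pools.

1. Individually genotype the fish from some pools, preferably ones unused in calibration. Calculate Fst both ways against the same comparison population, genome-wide and for your shortlist. This matters because evidence on the size of the inflation is thin.
2. Replace pooled zeros with ε and ones with 1 − ε. Begin with 0.025, refining it from the true frequencies of alleles your pools missed.
3. In both populations, draw from Beta(kf, k(1 − f)) for each frequency f, using k = 200. Accept the first draw closer than f to the other population.
4. Check that panel Fst has dropped by at least the measured inflation, lowering k otherwise. Then simulate and classify your crosses.

Repeat with populations uninvolved in shortlisting to address selection bias. The adjusted frequencies are deliberately cautious, so do not publish them as unbiased estimates.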